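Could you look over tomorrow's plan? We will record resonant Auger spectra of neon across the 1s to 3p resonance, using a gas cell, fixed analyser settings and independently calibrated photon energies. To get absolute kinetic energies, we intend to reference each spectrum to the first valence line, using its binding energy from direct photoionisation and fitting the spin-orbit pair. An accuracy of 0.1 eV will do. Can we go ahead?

You are carrying a reference from direct ionisation onto a resonance, so I asked whether it will still be recognisable there. Trouble comes when excitation shuffles intensity among closely spaced levels and one is taken for another. In molecules, nuclear motion during the core hole's lifetime can bury a vibrational origin, and choosing a higher level makes the kinetic energies too large. That is why molecular spectra are referenced to their most stable band.

This requires bonds that can vibrate, and neon is a single atom. Its first line has no vibrational envelope to redistribute, and your fit already covers the fine structure.

Run it as written. Subtract the known 2p binding energy from the photon energy, and shift each spectrum so that the corresponding fitted component falls at that kinetic energy.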